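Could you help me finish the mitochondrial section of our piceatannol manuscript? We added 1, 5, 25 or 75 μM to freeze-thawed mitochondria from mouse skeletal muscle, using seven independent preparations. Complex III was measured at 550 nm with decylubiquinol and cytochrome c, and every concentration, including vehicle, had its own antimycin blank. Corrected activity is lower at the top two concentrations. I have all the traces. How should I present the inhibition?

First find out whether your uninhibited traces got shallower or your blanks got steeper. Piceatannol is a redox-active polyphenol, so it may move electrons outside the enzyme, and at a different speed once antimycin is present. Your matched blanks cannot cancel that.

Extract the initial total and blank slopes, and make your main figure show total, blank and difference against concentration in shared absolute units. Compare each with its own preparation's vehicle, giving confidence intervals across the seven preparations. The activity change is the total's change minus the blank's change.

If totals drop and blanks are stable, you have support for inhibition. If blanks rise and totals hold, write, "Antimycin-sensitive activity decreased because the insensitive rate increased, suggesting nonspecific electron transfer without establishing inhibition." If both shift, both may contribute. Don't call an imprecisely estimated total unchanged.

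Should the blanks rise, omit mitochondria and test piceatannol with each substrate and with the pair. Negative results would still allow a membrane-dependent bypass. Measure oxygen consumption too, as real inhibition could be hidden. Little is established about the concentrations at which this interference begins, so locate the threshold in your own series.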